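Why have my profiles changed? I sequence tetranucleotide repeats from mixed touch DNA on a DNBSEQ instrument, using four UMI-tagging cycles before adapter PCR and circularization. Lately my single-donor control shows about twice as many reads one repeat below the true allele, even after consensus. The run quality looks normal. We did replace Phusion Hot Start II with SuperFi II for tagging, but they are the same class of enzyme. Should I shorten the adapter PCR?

Those reads are stutter, formed when strands slip during copying. A slip during tagging can take over a UMI family, so consensus preserves differences between tagging enzymes. Sharing proofreading and a DNA-binding domain does not make enzymes slip equally, and those four cycles can affect even raw stutter more than the adapter enzyme does.

Leave adapter PCR alone and tag your control with both enzymes. Compare n−1 reads divided by all assigned reads per locus, before and after consensus. A doubling with SuperFi II is plausible, though evidence is limited and lots may vary. If it holds, return to Phusion or reset your thresholds.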